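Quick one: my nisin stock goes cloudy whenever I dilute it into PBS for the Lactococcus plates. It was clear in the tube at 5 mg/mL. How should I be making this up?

Make it up and dilute it in weak acid instead of PBS. Nisin is very soluble and stable around pH 2 to 3, but much less so at neutral pH, so it is probably precipitating.

Use 0.02 M HCl or 0.05% acetic acid. Your clear stock is fine if it is already in acid, although 1 mg/mL is plenty for most work. Sterilize it through a low-binding 0.22 µm filter and freeze aliquots at −20 °C in low-binding polypropylene tubes. Make working dilutions in the same acid on the day, and discard the cloudy ones because their dose is unreliable.

For nisin plates, add it at about 1:1000 to agar cooled to 45 to 50 °C and mix straight away. For wells or spots, apply the acidic dilution directly and include a diluent-only control. Sensitive Lactococcus is generally inhibited below 1 µg/mL, and NICE induction takes only about 1 to 10 ng/mL.

Check the label too, because many commercial powders are only 2.5% nisin, with the rest being salt and milk solids. In that case, your 5 mg/mL contains 125 µg/mL nisin and the haze may be mostly milk protein. Dissolve the powder in acid, spin out anything insoluble and use the supernatant.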